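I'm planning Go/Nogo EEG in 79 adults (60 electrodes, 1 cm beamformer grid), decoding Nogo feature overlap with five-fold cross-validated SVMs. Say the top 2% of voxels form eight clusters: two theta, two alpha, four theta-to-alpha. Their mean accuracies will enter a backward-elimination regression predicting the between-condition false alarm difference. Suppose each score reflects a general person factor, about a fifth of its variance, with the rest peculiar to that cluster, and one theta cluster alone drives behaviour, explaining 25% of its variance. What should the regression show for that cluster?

My first expectation is that the theta cluster stays in the model with a standardised coefficient of about 0.5 in magnitude, since explaining 25% of the variance corresponds to a correlation of 0.5. With 79 people, that should be easy to detect.

What could upset that? All eight scores come from the same recordings, and if they were nearly interchangeable, their coefficients would become unstable and elimination might keep the wrong one. But a common factor supplying a fifth of each score's variance gives pairwise correlations of only 0.2. The other seven together would then explain about 13% of any one predictor's variance. That gives a variance inflation factor of about 1.15, so standard errors grow by just 7%.

In the full model, with 70 residual degrees of freedom, the standard error should be roughly the square root of 0.75 × 1.15/70, or 0.11. That puts the expected t value near 4.5, well clear of any usual removal threshold. Could another cluster stand in for it? Each would correlate with behaviour at only about 0.2 × 0.5 = 0.1, and its true coefficient is zero once the driving cluster is included. One or occasionally two may survive by chance, as happens with backward elimination, but they would barely move the real coefficient.

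So the correlation among predictors is too weak to change the answer. The theta cluster should almost always be retained as the dominant, clearly significant predictor, usually at p below 0.001. Expect a standardised coefficient near 0.5 in magnitude, with a 95% interval of roughly 0.3 to 0.7, accounting for about a quarter of the variance in the false alarm difference.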